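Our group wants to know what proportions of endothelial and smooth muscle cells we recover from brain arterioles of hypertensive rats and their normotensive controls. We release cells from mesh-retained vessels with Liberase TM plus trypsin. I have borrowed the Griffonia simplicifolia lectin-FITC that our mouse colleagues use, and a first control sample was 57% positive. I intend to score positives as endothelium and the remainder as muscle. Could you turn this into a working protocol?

Your scoring would probably get the two cell types backwards. In rat brain arterioles dissociated with these enzymes, the lectin tends to label smooth muscle and spare CD31-positive endothelium, despite its use in mice. The negative remainder is also a mixture, so each cell type needs a positive marker.

Findings vary among laboratories and the supporting data are sparse, which is why this protocol includes its own checks.

1. Prepare both groups identically. Clear away meninges and myelin, digest the cortex gently and filter it through a 10 µm mesh. Dissociate what stays on top, keeping out the flow-through with its capillary pericytes and parenchymal cells.
2. Before collecting comparison data, co-stain a sample from each group with lectin-FITC and anti-CD31-PE. This matters most, because a pattern in controls may not survive hypertension. Look for two distinct populations carrying one label each. Extensive double labelling rules out using lectin alone to identify muscle.
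3. Include a viability dye and a differently coloured anti-CD11b to exclude microglia and perivascular macrophages.
4. Count cells positive for lectin and negative for both CD31 and CD11b, divide by total live singlets, and multiply by 100. That is your muscle estimate. Calculate endothelium from the CD31-positive, CD11b-negative gate, expecting perhaps half your lectin figure or less in controls.
5. Purify some cells for confirmation. Tag CD31 and CD11b with PE antibodies, deplete on anti-PE magnetic beads, and recover lectin-binding cells from the remainder on anti-FITC beads.
6. Compare these with the PE-positive fraction and whole cortex by quantitative RT-PCR. Smooth muscle should show raised Acta2 and Myh11 and reduced endothelial, myeloid, glial and neuronal transcripts.

Pending that result, record your 57% as "Lectin-positive cells, presumptive vascular smooth muscle (%)". If you replace the borrowed lectin with another product or alter the enzymes, run step 2 again.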